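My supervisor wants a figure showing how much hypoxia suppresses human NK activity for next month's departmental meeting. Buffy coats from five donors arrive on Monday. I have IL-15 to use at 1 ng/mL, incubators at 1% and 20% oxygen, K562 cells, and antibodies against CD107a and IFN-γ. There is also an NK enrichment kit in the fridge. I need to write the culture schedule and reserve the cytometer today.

The obvious booking is the following Monday, on the assumption that a full week gives the strongest suppression. That would probably give me matching CD107a and more IFN-γ in hypoxia. My control changes too: at 20% oxygen the NK cells divide, which seems to cost them cytokine output, while hypoxic cells mostly stay undivided.

I will book Thursday, day 3, for the main figure. The enrichment kit stays in the fridge, because enriched cells tend to respond similarly to K562 at both oxygen levels.

After five hours with targets at the assigned oxygen, I will calculate (stimulated − unstimulated at 1%) / (stimulated − unstimulated at 20%) for each donor and display both arms beside it.

Day 3 is not a proven optimum, and chamber pressure can affect degranulation, so I will also carry three donors to day 7 in our equipment. Labelling with a division dye at seeding lets me check whether any IFN-γ reversal shrinks within matched generations. That later harvest will include K562 death, since killing should still be impaired when degranulation has evened out.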